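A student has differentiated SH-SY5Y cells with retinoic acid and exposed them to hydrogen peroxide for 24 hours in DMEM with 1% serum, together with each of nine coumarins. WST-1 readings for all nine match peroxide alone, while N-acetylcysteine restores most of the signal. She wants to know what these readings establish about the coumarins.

Each reading arises from compound, cells and medium together, so rescue in DMEM = rescue in Neurobasal + a compound-specific medium effect. That effect can cancel the rescue, as it appears to for carnosic acid. N-acetylcysteine protects in both media, so its success leaves the coumarins' medium effects unknown.

She must therefore measure the Neurobasal term. She should move cells into serum-free Neurobasal-A with 0.4% antioxidant-free B27 one day beforehand, retitrate peroxide, and add compounds with it, keeping DMEM alongside at matched injury. Evidence is thin, so 5 µM carnosic acid should serve as her check.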